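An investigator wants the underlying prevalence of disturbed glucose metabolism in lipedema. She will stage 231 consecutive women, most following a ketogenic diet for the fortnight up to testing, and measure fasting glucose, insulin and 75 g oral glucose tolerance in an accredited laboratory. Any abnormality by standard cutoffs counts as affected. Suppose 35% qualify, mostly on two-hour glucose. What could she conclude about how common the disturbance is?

She could conclude that 35% tested abnormal under these dietary conditions, but not that 35% have an underlying disturbance. The figure probably overstates true glucose intolerance, perhaps considerably.

Standard oral glucose tolerance cutoffs assume at least three days of eating about 150 g or more of carbohydrate daily. A ketogenic diet usually supplies under 50 g. Over a fortnight, the body adapts to burning fat, the early insulin response to glucose weakens, and muscle disposes of a sudden load more slowly. A metabolically healthy woman can then exceed the two-hour threshold of 7.8 mmol/L (140 mg/dL), and return to normal once she eats carbohydrate again.

This matters here because most participants were on the diet right up to testing, and most positives came from the very measurement it raises. An accredited laboratory will measure that temporary rise accurately, and consecutive recruitment does nothing to remove it. The diet also tends to lower fasting glucose and insulin, which may hide some real insulin resistance. She cannot assume these errors cancel or correct for them by simple subtraction.

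She should test after at least three days, and preferably one to two weeks, of adequate carbohydrate intake, repeating all three measurements in the dieters, including those who first tested normal. HbA1c, which is less affected by a fortnight's diet, offers a useful cross-check, but the prevalence estimate should come from the properly prepared tests.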